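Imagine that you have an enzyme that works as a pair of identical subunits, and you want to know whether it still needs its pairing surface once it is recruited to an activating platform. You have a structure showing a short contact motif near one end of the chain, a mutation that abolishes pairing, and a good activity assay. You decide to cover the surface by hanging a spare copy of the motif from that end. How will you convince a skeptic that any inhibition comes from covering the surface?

Most of you would put the known mutation into the spare copy and expect activity to return. But that tail may inhibit just as completely, and you would then discard a good experiment as an artifact.

Why? In the mutant dimer, both partners are damaged, and they must find each other in solution. Your mutant tail faces a healthy site and is tied right beside it. The fraction left uncapped is 1/(1 + C/K), with C the tail's effective concentration and K its dissociation constant when untethered. Suppose C is 10 millimolar. Weaken K a hundredfold, from 10 micromolar to 1 millimolar, and about nine molecules in ten remain capped.

You might hope that the platform, or a stickier form of the enzyme, would push the tail aside. Remember that the tail impersonates the partner. Whatever improves the grip on one may improve the grip on the other.

So here is what you do. First, attach the motif through a flexible linker long enough for it to dock in its natural orientation. Six residues can suffice, but consult your structure.

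Second, and above all, make your control a scramble. Use the same linker and amino acids, reordered so that the important contacts no longer line up. If you can make only one control, make this one.

Third, compare unfused, native-tail and scrambled proteins at equal concentrations, with exactly the protein form, activator and buffer you care about. Change any of those, and you check again.

Fourth, accept specificity when the native tail inhibits and the scramble behaves like unfused protein. An inhibitory point mutant suggests leftover binding. An inhibitory scramble calls for another scramble and a linker-only construct, to tell accidental binding from fusion damage.

The evidence here comes from one protein, with leftover binding inferred, so let your own comparison decide. Point mutants are fine wherever they prove inert. And inhibition won't name the partner, because that surface might also bind the platform.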